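Read hastily, all the antibacterial activity that honey loses to catalase belongs to peroxide, which the enzyme destroys. But catalase also blunts methylglyoxal, a separate inhibitor in honey, possibly by binding it. Peroxide's share can therefore come out too large.

My other reading concerned methotrexate, used to test whether folate metabolism restores the reductant NADPH in stressed zebrafish beta cells. One hour exposes that contribution, but eight hours erases the evidence, possibly by inhibiting NAD kinase too.

In the first case, and perhaps the second, a blocker's side activity gets folded into the answer.

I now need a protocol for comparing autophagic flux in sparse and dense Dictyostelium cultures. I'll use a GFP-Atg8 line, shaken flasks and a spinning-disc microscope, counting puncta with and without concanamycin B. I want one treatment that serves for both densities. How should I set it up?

I too will be giving one pathway credit for a drug's whole effect. The catalase case suggests that other reporter-labelled structures, my methylglyoxal, could swell the estimate and fake a density effect. The methotrexate case suggests that duration matters, though I can't borrow its timing. Long concanamycin exposure probably does affect such structures.

I'll find my own limits using an atg1 knockout with the identical reporter. At both densities, it and wild type will get drug or vehicle for 30 to 120 minutes, sampled half-hourly. I need at least enough time for lysosomal impairment and consistent wild-type accumulation. I must stop before treated and untreated knockouts diverge. I'll take one time meeting both requirements at both densities, even with puncta still climbing and the block incomplete.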